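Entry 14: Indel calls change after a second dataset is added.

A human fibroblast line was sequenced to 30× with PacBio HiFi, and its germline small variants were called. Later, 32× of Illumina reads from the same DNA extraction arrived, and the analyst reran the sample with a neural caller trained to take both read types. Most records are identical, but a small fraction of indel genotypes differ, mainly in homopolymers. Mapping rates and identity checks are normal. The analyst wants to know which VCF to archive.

Likely cause: The extra reads are resolving uncertain genotypes, which is what they were added to do.

What to rule out: A second platform can do harm when it brings sparse, error-prone evidence to a sample that is already well covered. The typical case is about 10× of R9.4.1 Nanopore on top of 30× Illumina, where disagreement over repeat lengths can roughly triple the error. The long reads here are HiFi at full depth. Both inputs are accurate, so that source of noise is absent, and adding Illumina to HiFi can remove around half of the indel error.

Action: Archive the combined VCF and keep the pipeline as it is.

Confirmation: Reports from different laboratories are mixed, so verify the benefit once for your caller. Take a sample with known variants that the model never saw, match your depths, and produce HiFi, Illumina and combined callsets. Score SNPs and indels separately, including within homopolymers. Divide the combined error, 1 − F1, by the error of the better single platform. A value under one supports the combined file.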